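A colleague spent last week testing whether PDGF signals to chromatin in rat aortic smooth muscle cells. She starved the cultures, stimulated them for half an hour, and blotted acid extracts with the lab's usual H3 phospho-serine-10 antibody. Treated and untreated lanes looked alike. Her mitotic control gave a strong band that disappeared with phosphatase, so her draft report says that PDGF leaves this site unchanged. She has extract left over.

The conclusion is premature. Her controls show that the antibody needs phosphate, but they cannot show that it sees every phosphorylated tail. Many such antibodies fail when lysine 9 is dimethylated, and in starved human fibroblasts those tails carry the detectable response to EGF.

She should obtain an H3K9me2S10ph antibody and test it, along with her usual one, on 0.5 and 1 µg spots of unmodified, K9me2, S10ph and dual-modified peptides. Once it proves specific for the dual form, she can rerun the extracts for that mark, conventional S10ph and total H3, using BSA block and linear exposures. For each mark separately, fold change is the ratio to total H3 divided by the average vehicle ratio.

Fresh cultures should supply a time course and cell cycle profiles, because the peak may fall elsewhere and mitosis also raises the dual mark.

Reports differ among labs, and rat muscle given PDGF need not behave like human fibroblasts. Measuring both forms will tell her whether the negative result stands for bulk histones.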